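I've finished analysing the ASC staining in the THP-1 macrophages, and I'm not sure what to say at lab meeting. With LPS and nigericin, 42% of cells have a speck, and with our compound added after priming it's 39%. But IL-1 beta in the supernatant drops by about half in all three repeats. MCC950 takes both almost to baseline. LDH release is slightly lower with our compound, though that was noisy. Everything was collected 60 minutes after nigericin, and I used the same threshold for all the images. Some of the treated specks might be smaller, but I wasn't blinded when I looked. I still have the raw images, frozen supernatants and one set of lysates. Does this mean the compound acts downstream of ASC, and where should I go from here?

Not necessarily. At lab meeting, I'd say the compound halves IL-1 beta release with little change in the fraction of cells forming specks at 60 minutes. That fits an effect downstream of ASC, but doesn't establish one.

My best bet is partial inhibition of caspase-1 or gasdermin D. Next is less pro-IL-1 beta, which is possible even when dosing after priming. Specks could also be smaller, dimmer or delayed, which one late count would miss even though it detects the near-complete block by MCC950.

Blot your lysates and precipitated supernatants for IL-1 beta, caspase-1 and gasdermin D, treating the single lysate set as preliminary. Less caspase-1 p20 and cleaved gasdermin suggests reduced caspase activation. Normal cleavage with mature IL-1 beta retained in cells suggests impaired release. Less precursor with normal supernatant IL-18 points to IL-1 beta supply. Also spike the compound into an IL-1 beta standard to exclude assay interference.

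Meanwhile, have someone code the image filenames, then measure speck area, integrated intensity, speck-to-cytoplasm intensity ratio and cells per field for each repeat, checking that the specks aren't saturated. Smaller, dimmer specks would suggest less ASC recruitment, though speck formation is largely all-or-none, so they may not differ. Pyroptotic cells detach, which can distort your percentages.

Next time, sample at 15, 30, 60 and 90 minutes, with propidium iodide uptake as a cleaner permeability readout than LDH. Include 20 µM VX-765, which shows what a block downstream of ASC looks like in your hands.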